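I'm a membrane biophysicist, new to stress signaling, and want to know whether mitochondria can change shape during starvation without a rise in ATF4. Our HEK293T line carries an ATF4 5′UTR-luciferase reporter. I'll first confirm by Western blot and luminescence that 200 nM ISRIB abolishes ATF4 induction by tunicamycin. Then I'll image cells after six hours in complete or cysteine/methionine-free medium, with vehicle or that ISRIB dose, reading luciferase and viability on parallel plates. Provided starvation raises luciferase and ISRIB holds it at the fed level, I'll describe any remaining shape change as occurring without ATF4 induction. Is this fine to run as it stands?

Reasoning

What does the claim need? It needs endogenous ATF4 protein to stay at baseline in starved cells given ISRIB. Could the drug be inactive, or the cells dying? Your tunicamycin test and viability plates cover those risks.

Does success with tunicamycin carry over to starvation? Not necessarily. ISRIB loses effect when eIF2α phosphorylation is high. You do require a flat reporter during starvation, which helps. But that only settles things if luciferase tracks ATF4 in that medium.

What are the cells doing over those six hours? They are using up their remaining cysteine and methionine. ISRIB releases the brake on translation, so it may drain those pools faster. Luciferase must be built from the same pools. A signal at the fed level could therefore reflect poor synthesis as well as blocked induction. The rise with vehicle does not exclude this, because those cells still have their brake.

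Wouldn't ATF4 suffer equally? Perhaps, but it has other ways to rise. Stress can increase its mRNA. The protein is normally destroyed quickly, so slower turnover can also raise its level. A 5′UTR reporter captures neither change. I cannot say that the two will diverge, but the risk is substantial and bears directly on your conclusion.

I would make one addition before running it. Blot endogenous ATF4 in all four imaging conditions, at matched cell density, at about two, four and six hours. If it stays at the fed level in starved cells with ISRIB, your wording is justified. If it rises, you can say only that the shape change persists under ISRIB.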